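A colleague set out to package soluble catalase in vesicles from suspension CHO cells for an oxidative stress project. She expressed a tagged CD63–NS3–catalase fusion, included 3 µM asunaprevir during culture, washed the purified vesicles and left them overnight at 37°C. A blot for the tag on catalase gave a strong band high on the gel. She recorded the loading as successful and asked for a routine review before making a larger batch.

The high band is most likely catalase still attached to CD63, so it does not demonstrate soluble loading. Her reasoning was natural: hold the fusion together during sorting, then let it cut. However, cargo packaged under asunaprevir remains almost wholly tethered, and extending the warm incubation to three days should not be expected to help. Why cleavage stops is unresolved, since it also stops in vesicles never exposed to drug.

The essential correction is to repeat production with no asunaprevir. The active protease appears to work slowly enough to permit both sorting and release before the vesicles are collected.

She should culture the transfected cells in serum-free medium at 37°C, with a small 3 µM inhibitor control to locate the fusion and an unanchored catalase control to check that little enters passively. After 48 hours, she should perform differential centrifugation, iodixanol flotation and a PBS wash, all at 4°C, then analyze the material or freeze it at −80°C without warming.

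On blots of both cells and vesicles, she should look for tagged catalase at its own subunit mass, about 60 kDa below the fusion. She should report free/(free + fusion) together with free signal per particle, as early cleavage can raise the first while lowering the second. Protection from proteinase K, lost on adding detergent, will show whether the free protein is enclosed.

Poor recovery would call for different production conditions or a DnaB mini-intein adapted for C-terminal cleavage, again with no maturation step. Enzyme activity and delivery need separate assays. If she uses around 50 µM chloroquine to aid endosomal escape, she must establish its toxicity.

CHO cells and catalase go beyond the evidence, which consists of representative Cre blots from 293 cells. Comparing drug-free and inhibited cultures and following an aliquot over time will check the advice before she scales up.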